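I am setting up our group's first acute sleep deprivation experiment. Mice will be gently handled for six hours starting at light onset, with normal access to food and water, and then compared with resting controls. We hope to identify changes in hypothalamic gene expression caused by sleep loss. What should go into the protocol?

Measure intake first, and compare each mouse's final weight with its mean at that hour on two baseline days. Despite free food, deprived mice can lose about 5%, so hunger can pass for sleep loss. Laboratories disagree, so check locally.

If weight drops, pair-feeding won't suffice. Add a group fasted to a similar loss but allowed to sleep, or supplement deprived mice to maintain weight, with diet-matched controls. Favor changes that survive those comparisons.

If intake climbs, match it or remove both groups' food. Keep weighing, because mice that eat more can still run a deficit.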